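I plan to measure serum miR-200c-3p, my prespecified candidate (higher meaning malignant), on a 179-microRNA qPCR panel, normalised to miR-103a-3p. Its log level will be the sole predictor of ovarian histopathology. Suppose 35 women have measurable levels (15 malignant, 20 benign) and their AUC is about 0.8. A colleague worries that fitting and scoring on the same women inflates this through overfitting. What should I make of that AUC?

An AUC depends only on ranks. It is the probability that a randomly chosen woman with a malignant tumour has a higher score than a randomly chosen woman with a benign one. Taking logs preserves that order, and so does a logistic model with one predictor and a positive slope. Whatever intercept and positive slope are fitted, the AUC equals that of the normalised marker itself.

Overfitting inflates an AUC when the outcomes help to determine the ranking, for example by selecting the best of 179 microRNAs, weighting several markers or choosing which direction counts as malignant. Here the candidate and direction were fixed beforehand and there is only one predictor, so fitting has no way to improve the ranking. The other assays on the panel play no part. Your colleague's concern would apply to sensitivity and specificity at a cutoff optimised in these women, but it does not apply to this AUC.

With 15 malignant and 20 benign cases, the standard error is roughly 0.08, giving an approximate 95% interval of 0.65 to 0.95.

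Take 0.8 as a fair, though imprecise, estimate of discrimination among women with measurable levels. About 80% of malignant–benign pairs are correctly ordered, and you can report that with its confidence interval and no correction for overfitting.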